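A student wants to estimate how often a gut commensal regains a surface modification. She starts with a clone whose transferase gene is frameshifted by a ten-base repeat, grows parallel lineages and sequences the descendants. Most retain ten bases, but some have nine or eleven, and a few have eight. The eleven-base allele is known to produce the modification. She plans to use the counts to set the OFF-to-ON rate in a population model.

1. Most people would first count both eight and eleven as restored. Why might that inflate the rate?

Eight restores the frame but encodes one residue fewer than the proven enzyme, and a one-residue difference can destroy activity.

2. What should enter the model?

She should leave eight unresolved and calculate bounds, first counting eleven alone and then both lengths.

3. Can she simply declare eight inactive?

No, the evidence concerns an insertion in one enzyme. She should assay several independent, length-verified eight-base clones against active and frameshifted controls, with the acceptor confirmed present.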